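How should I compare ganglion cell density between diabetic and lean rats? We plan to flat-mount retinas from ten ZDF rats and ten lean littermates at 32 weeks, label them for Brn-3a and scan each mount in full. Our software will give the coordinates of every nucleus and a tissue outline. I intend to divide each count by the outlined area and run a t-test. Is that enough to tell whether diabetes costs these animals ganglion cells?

**Best answer:** Only if the mounts are complete and similar in size. In these rats, central and mid-peripheral retina is about three to six times denser than the edge. Omit the outer 30% of the area and mean density climbs by nearly a fifth, with the cells unchanged. Diabetic ZDF mounts tend to be smaller, possibly because more rim is lost in dissection, though that is unproven.

If coverage varies, do this:

1. Mark the superior pole while dissecting, and centre every map on the optic disc.
2. Close the relief cuts by binning pixels into 1 µm rings around the disc, ordering each ring by angle from superior and dropping empty pixels.
3. Keep the area present in every mount, and average each retina's density over it.

Also plot area by group and inspect the rims blind. Small mounts with an intact ora serrata call for total counts or regions scaled to the disc-to-ora distance. Otherwise, run your test on the shared region and report whole-mount density next to it.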